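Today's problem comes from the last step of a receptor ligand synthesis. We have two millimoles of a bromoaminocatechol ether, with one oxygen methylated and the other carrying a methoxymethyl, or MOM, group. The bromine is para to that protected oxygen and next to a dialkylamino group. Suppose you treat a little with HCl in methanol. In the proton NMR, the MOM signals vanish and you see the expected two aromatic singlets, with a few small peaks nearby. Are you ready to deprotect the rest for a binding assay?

A spectrum like that arises from any compound with two isolated ring protons in those positions, whether the halogen beside them is bromine or chlorine. And you may have both. The donor groups make it easy to protonate the carbon bearing bromine, and halide can then carry the bromine off. ArBr and HX are probably in equilibrium with ArH and BrX. If X is chlorine, you have made the debrominated arene and a chlorinating mixture, so you also get an aryl chloride that may be hard to separate.

Now let X be bromine. The released halogen is Br₂, which can give you your own compound back. That is why you change the acid to HBr before you fiddle with time or temperature.

Dissolve your two millimoles in about 20 mL of dry methanol and cool to −60 °C. Add 0.60 mL of acetyl bromide, about four equivalents, slowly, because it generates HBr exothermically. Stir cold for half an hour, then for about twelve hours at room temperature. Confirm conversion and evaporate under vacuum. You have the hydrobromide, with no aqueous workup.

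Keep chloride out, which means you don't start from a hydrochloride. Leave out electron-rich scavengers too, since they could trap the bromine for good.

Next, run LC-MS on the crude. Count down from the product's bromine-79 ion. At 78 units lower, with no halogen pattern, you would find the debrominated compound. At 44 lower, with a three-to-one isotope pair instead of one-to-one, you would find the chloride. Then get an elemental or halide analysis before calculating a yield or an assay concentration, because even the aniline nitrogen can hold an HBr.

Does every aryl bromide need this? No, the isomer with bromine meta to hydroxyl and para to methoxy tolerates HCl. And since the mechanism is unproven and the precedent slim, rehearse on a small portion first.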